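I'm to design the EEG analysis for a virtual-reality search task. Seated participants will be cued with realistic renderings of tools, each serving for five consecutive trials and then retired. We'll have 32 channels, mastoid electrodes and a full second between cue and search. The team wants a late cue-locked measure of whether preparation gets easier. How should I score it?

Any measure I borrow will have been defined on different stimuli. A time window can hold different waves for different material, and a rise in voltage could be either a positivity growing or a negativity fading.

The obvious loan is the late positive component (LPC), which declines as simple shapes repeat. But object photographs, for unknown reasons, can fill its window with a frontocentral negative slow wave that shrinks. I can only suspect that renderings do likewise. If so, an LPC label would have me report that practice makes preparation harder.

So I'll name the wave after seeing it. Using averaged mastoids, I'll collapse across repetitions, plot Fz, Cz and Pz, and map 475–700 ms. A centroparietal positivity gets LPC scoring. For a sustained frontocentral negativity, I'll take the signed mean at Cz and read a rise as a smaller component. The N2 (200–250 ms) and N400 (350–450 ms) will each get their own score.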